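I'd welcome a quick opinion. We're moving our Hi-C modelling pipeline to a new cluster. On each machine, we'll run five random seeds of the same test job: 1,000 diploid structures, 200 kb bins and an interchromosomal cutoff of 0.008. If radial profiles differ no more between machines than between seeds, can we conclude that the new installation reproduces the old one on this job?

Most people would first ask about chance variation in the optimizer, but your five seeds measure that. What I paused over was the hard floor on the input, since rejecting everything small also rejects whatever is small and real. In these models, scarce contacts between chromosomes add up to determine nuclear position. Stopping at 0.008 distorts the profiles, and anyone wanting true positions should continue to about 0.002.

Your test profiles may well be distorted too. However, you are asking whether two machines do the same calculation, and both receive an identical contact list. A faithful installation should reproduce the result, distortion included.

So yes, that agreement would support your conclusion. Keep 0.008 on both machines, run the ten jobs, and compare the difference between machines with the spread among seeds.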